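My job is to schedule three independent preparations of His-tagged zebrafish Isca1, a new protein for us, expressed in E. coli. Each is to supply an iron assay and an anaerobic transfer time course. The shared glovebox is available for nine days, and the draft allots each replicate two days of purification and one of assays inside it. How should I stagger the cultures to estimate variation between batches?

All three replicates depend on one untested belief, that the most sheltered handling will give usable protein. Replication can't expose a bad shared condition. It just reproduces the loss.

Here I'd be spending nine days on the belief that this carrier tolerates anaerobic purification. His-tagged mouse ISCA1 can precipitate under those conditions while staying soluble and loaded in air, although mouse ISCA2 does well without oxygen. There is no established explanation and labs don't all agree, so for zebrafish I have only a suspicion. Still, I could reach the end of the booking with no time courses.

The first two days therefore go to a pilot with one pellet, two halves and identical buffers, in air and in the box. UV-visible spectra take priority, because oxygen may leave a protein loaded with a different cluster, or the same one on different cysteines. If they differ, I default to anaerobic purification and request extra days. If they match, I pick the higher cluster yield. For one [2Fe–2S] per dimer, that is moles of soluble monomer × occupancy / 2, with occupancy the lower of iron and sulfide per monomer. If only air works, I add time for an independent cluster check by whole-cell Mössbauer spectroscopy. Only then will I stagger the cultures, keeping three glovebox days for assays.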